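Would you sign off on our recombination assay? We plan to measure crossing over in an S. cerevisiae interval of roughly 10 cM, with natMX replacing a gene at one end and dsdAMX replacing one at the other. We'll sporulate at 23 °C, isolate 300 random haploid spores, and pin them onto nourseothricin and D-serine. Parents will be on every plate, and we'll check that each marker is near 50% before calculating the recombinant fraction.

Not quite yet. You are counting an uncommon class, defined by two indirect readouts, beside a much commoner one. In any such count, even evenhanded mistakes move more individuals into the rare class than out of it, simply because more are available to move.

In your assay, one wrong marker call converts a parental spore into a recombinant. With a true fraction of 10%, random miscalls of 10% at one end would give about 18%, and you would report a much longer interval. Each marker could still sit at 50%, and both parents could behave perfectly.

The end to worry about is dsdAMX. Growth on D-serine can misreport it far more often than antibiotic plates misreport their markers. No cause has been established, and the evidence is too narrow to supply a correction factor, so you need your own molecular calls.

Type all 300 spores at that locus by colony PCR, including the apparent parentals. Put one primer in the flank, one in the cassette and one in the native gene, arranged to give two distinguishable products, and include parental and no-template controls. Spot-check natMX in about 30 spores, and type everyone there too if you confirm errors. Retest discrepancies from single colonies, then calculate the distance from the final genotypes.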